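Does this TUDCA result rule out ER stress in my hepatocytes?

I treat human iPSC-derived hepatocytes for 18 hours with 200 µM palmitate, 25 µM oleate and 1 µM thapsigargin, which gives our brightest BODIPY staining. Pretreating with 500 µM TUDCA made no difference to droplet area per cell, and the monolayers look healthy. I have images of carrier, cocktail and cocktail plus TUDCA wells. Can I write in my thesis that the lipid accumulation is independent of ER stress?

Not yet. A palmitate load chosen for maximum staining can hide TUDCA rescue completely. Expect a reduction at 0–50 µM palmitate to become slight at 100 µM and vanish at 200 µM, even in healthy-looking cells. At that load, fatty acids alone can supply over half the signal. That only partly explains the loss. The combined stress might also overwhelm the chaperone, but this is untested.

Repeat the experiment this way.

1. Keep oleate at 25 µM, since thapsigargin alone produces little lipid, and use 0, 50, 100 and 200 µM palmitate.
2. At every load, run fatty acids with and without 1 µM thapsigargin, each with and without 500 µM TUDCA pretreatment. Carrier, TUDCA-only and thapsigargin-only controls bring this to 19 groups, or 57 wells in triplicate.
3. Name 0 and 50 µM as your primary comparisons.
4. At 18 hours, measure lipid per cell for fatty acids alone (F), with thapsigargin (S), and with thapsigargin plus TUDCA (R). The stressor's share is (S − F)/S, and the fraction of it rescued is (S − R)/(S − F). Distrust that fraction when S is near F.
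5. Check that nuclear counts hold steady and whether TUDCA lowers lipid without thapsigargin.
6. Measure CHOP and spliced XBP1 in parallel wells at about 4 hours, before they fade. If TUDCA does not lower them, unchanged lipid tells you little.
7. Treat this plate as a pilot. Find the lowest load where S clearly exceeds F, and confirm rescue there in independent experiments.

For a positive control, 20 µM obeticholic acid given 24 hours ahead should lower lipid even in your full cocktail.

Rescue only at low loads supports an ER stress contribution at those loads, although TUDCA has other actions. These thresholds rest on limited evidence, so let your pilot set them for your line and albumin ratio.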